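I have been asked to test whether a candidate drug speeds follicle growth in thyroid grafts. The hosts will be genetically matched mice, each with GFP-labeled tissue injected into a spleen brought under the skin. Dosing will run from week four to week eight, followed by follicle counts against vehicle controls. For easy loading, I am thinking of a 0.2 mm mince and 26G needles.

I need living grafts before I can measure their growth. A mince that fine, put through that needle, disappears within a month, so even an effective drug could look useless. Pieces of 0.5–0.7 mm survive when injected through wider needles, although the benefit might come from either size or delivery. Not every lab sees the same thing, so I will check equal masses of 0.2 and 0.7 mm pieces through a shared 20G needle, on day one and at four weeks. For both dosing groups, I am switching to 0.7 mm and 20G.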